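Judge an activation domain against TetR alone

When building tetracycline-regulated transactivators, it is usual to credit a fused domain with activity because its Tet repressor (TetR) fusion drives a reporter that anhydrotetracycline (ATc) shuts off. That inference is unsafe. In Plasmodium berghei blood stages, TetR with no activation domain can give about as much signal as a fusion that passes this test, even one that works in Toxoplasma gondii. Other fusions do exceed TetR alone, but the ATc response does not tell the two kinds apart.

Separate them with a matched TetR-only control, which costs one extra line. Integrate single-copy cassettes at the same locus, keeping the driving promoter and reporter identical, and clone by limiting dilution. Include wild-type, no-operator and constitutive reporter controls.

Give infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, keeping an untreated group. Culture the parasites with or without 1 μg/ml ATc, respectively, for 14 to 24 hours. Purify schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes, and collect 10,000 events by flow cytometry. Gate schizonts on Hoechst and compare each untreated fusion's mean reporter fluorescence with that of untreated TetR alone across three independent experiments.

ATc releases the whole fusion from the operators, so repression cannot show which part of the protein is responsible for the signal. The baseline is not operator-independent promoter leak. Operator-bound TetR itself likely drives it, although this has not been tested directly and the mechanism is unknown. The comparison is informative whatever the cause.

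Output also depends on protein abundance, so a fusion that only matches TetR alone could carry an active domain but be scarcer. Treat such a domain as unproven rather than inactive.

The baseline is established in schizonts with cassettes at p230p, eef1αa driving the TetR proteins, and mCherry behind seven tet operators and a minimal calmodulin promoter. The TetR-only comparison is untested for episomes, other loci, promoters and stages, P. falciparum and T. gondii, so assume neither that TetR alone is silent there nor that it is active.

To check a different system, measure wild type, TetR alone and the fusion, each with and without ATc. The usual reading holds when TetR alone sits at wild-type background, and otherwise its signal is the level to beat.

By default, build the single-copy TetR-only line alongside your fusions, and credit a domain only for a significant excess over it.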